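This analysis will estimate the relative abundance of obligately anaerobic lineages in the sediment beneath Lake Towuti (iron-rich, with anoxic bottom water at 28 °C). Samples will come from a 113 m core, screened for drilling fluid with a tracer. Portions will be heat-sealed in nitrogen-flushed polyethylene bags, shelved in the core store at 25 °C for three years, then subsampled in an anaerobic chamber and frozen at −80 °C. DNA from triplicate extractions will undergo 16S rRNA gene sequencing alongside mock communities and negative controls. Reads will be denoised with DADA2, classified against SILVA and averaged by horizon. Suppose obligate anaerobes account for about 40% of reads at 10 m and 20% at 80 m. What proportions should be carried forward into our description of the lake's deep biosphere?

Neither proportion should be carried forward as an estimate for the deep biosphere. The 40% and 20% describe sediment after three years of warm storage, and the original values cannot be recovered from them.

For those figures to hold, the community would have to remain nearly unchanged in the bags. Storage at 25 °C is close to the lake's bottom temperature, but that keeps cells active, and polyethylene is permeable to oxygen. The nitrogen flush will give only brief protection compared with three years on a shelf. Ferrous iron will consume incoming oxygen at first, but this produces fresh ferric minerals and changes which metabolisms are favoured. Aerobes and facultative organisms, including iron and sulfur oxidisers, can then multiply while strict anaerobes die and their DNA degrades. Even one doubling every three months would allow a roughly 4,000-fold increase, enough for a rare population to dominate low-biomass sediment.

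The likely result is an underestimate of obligate anaerobes. The depth trend is also unreliable, since deeper sediment usually contains fewer cells and the same amount of new growth would dilute its original community more. Storage alone could therefore produce the lower figure at 80 m.

The planned controls cannot correct this. The tracer detects drilling fluid, while the blanks and mock communities test extraction and sequencing. The anaerobic chamber and freezer preserve only what remains after storage.

We will instead base the description on portions frozen at −80 °C when the core is recovered. Material for cultivation should be kept cold under nitrogen in gas-tight foil laminate. If only shelved material is available, we will compare bag interiors with outer layers and check for iron oxidation to gauge the damage, but report all proportions as those of stored sediment.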